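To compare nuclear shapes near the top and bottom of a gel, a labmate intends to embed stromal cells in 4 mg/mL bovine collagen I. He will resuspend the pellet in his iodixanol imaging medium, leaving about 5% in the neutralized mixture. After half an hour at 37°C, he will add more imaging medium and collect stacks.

The resuspension step needs changing. Without cells, this collagen remains fluid after that incubation at only 3% iodixanol, so his carryover will probably prevent setting. Nothing here requires iodixanol that early, which would call for covalent crosslinking. He should resuspend in plain medium, let the collagen set, and then try soaking with two or three changes of imaging medium. The real samples can follow once a soaked spare stays put on tilting like an untreated one for the session's length, with its cells alive and spread.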